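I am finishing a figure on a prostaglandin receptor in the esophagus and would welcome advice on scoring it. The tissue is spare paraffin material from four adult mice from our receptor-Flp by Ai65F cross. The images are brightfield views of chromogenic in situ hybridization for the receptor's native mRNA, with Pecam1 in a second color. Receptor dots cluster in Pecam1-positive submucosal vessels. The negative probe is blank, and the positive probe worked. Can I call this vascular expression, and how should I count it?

Yes, you can describe this as receptor mRNA in the vessels. Esophageal vessels in Ai65F mice call for caution when the evidence is tdTomato, whether seen directly or with an antibody, because the reporter can be active there with no recombinase. Your probe detects the receptor's own transcript. Stray tdTomato does not generate those dots, so this figure needs no additional reporter-only animals.

Use ordinary scoring. Select submucosal fields by a fixed rule, and identify endothelial cells from Pecam1 staining and their position around a lumen. Set the threshold for a positive cell from your negative-probe slides, and apply it unchanged to every section. For each mouse, divide the number of receptor-positive endothelial cells by all endothelial cells counted, and record the dots per cell as well. Plot the four mice as your replicates.

Include a high-magnification panel so that readers can distinguish endothelium from neighboring mural cells, and show both control probes. The legend can say that the receptor transcript is present in adult esophageal endothelium.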